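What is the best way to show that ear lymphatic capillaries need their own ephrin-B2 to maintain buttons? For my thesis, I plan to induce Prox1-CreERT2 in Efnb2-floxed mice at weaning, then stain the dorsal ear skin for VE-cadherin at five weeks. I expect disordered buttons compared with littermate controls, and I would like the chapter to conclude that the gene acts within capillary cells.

Add a deletion that hits collectors and spares capillaries, such as Pdgfb-CreERT2. At this age, deleting Efnb2 with that driver also disorganizes capillary buttons, probably as a result of collector damage, so your Prox1 result alone cannot locate the requirement.

Verify the sparing with a reporter. Then score blind-ended capillaries against those of induced Cre-positive control littermates, with genotypes hidden. If the defect appears in this line too, a local role is still possible, but write that capillaries need Efnb2 somewhere in the targeted cells.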